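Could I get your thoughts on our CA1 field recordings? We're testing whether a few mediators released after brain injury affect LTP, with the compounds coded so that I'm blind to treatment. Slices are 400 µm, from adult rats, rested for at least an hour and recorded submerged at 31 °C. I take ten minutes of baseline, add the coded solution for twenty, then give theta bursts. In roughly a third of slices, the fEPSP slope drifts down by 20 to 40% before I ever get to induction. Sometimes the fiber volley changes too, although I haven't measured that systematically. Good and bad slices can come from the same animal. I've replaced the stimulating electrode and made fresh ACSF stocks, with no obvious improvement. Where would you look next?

My first suspect is slice health or incomplete equilibration, but check when the drift starts. A decline that begins after addition and clusters by code could be a real drug effect. A colleague can check that without unblinding you.

Then plot fiber volley and slope from your existing traces:

1. If both fall together, suspect electrode movement or lost excitability. Secure the slice, steady the bath level and photograph the electrode positions before and after addition. Vasoactive mediators such as endothelin can move tissue by constricting its vessels.
2. If slope falls with a stable volley across codes, suspect marginal oxygenation and adenosine release. Try 3 to 4 mL/min, support the slice on mesh, and bubble and warm both reservoirs identically. Disproportionate recovery in drifting slices with 100 nM DPCPX supports this.
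3. If the decline follows the switch even with plain ACSF, check that line's flow, temperature and pH. Test vehicle next.

Next time, rest slices for two hours, stimulate every 30 seconds at 30 to 50% of maximum, and require twenty minutes with under 5% drift before addition. Exclude only on that baseline, or you may discard real effects. If vehicle slices still drift, try interface recovery. If one compound is responsible, run it without theta bursts or record a second, untetanized pathway.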